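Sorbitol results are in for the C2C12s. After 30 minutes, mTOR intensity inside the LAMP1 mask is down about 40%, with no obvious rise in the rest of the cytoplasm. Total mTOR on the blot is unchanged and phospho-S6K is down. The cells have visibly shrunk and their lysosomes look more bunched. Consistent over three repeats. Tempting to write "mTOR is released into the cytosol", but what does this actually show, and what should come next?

It shows less mTOR staining within the LAMP1 mask alongside reduced mTORC1 signalling, which is what I'd write for now. Release remains plausible, since a small pool spread through the cytoplasm could be undetectable or wash out during staining. However, bunching changes the mask, crowding could hide the epitope, and mTOR may have entered stress granules, where some antibodies miss it.

- First, I'd reanalyse background-subtracted, integrated mTOR in z-stacks, per cell and relative to LAMP1. A conserved total with a smaller lysosomal share supports redistribution, while a falling total suggests masking or extraction.
- Next, I'd image tagged mTOR live or try another epitope, with amino acid starvation as a release control. A G3BP1 costain would check for stress granules. Clone 7C10 can miss mTOR there, so try a granule-detecting antibody such as Santa Cruz sc-1549-R on parallel coverslips. Validate by knockdown, since its specificity in sorbitol-treated C2C12s is uncertain.
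- To claim release, I'd want less mTOR in a LysoIP, normalised to LAMP1, and more in the soluble fraction.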